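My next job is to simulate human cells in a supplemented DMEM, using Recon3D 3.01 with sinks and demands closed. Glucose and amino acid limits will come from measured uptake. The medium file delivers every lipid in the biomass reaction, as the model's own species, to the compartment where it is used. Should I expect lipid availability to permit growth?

I needn't worry about converting concentrations into fluxes, since the main limits are measured rates. What catches my eye is the withdrawal of artificial sources, which can strand any required ingredient that a network can neither make nor import. On lipid-free medium, this release loses the triglyceride source of its generic Rtotal acyl groups. It then can't grow until real acyl-CoAs are pooled into Rtotal-CoA and the three generic forms are interconverted.

My medium, however, delivers the finished lipids right where biomass consumes them. None has to be assembled from newly made chains, so I expect the lipid requirement to be met, up to the limits on supply. I'll load the medium, close the sinks and demands, and maximise growth as planned.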